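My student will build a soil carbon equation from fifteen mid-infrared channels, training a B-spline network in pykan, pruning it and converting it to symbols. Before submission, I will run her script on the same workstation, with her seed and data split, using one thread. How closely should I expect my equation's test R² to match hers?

You will be repeating a calculation that ends by choosing among rival fits. Such choices can turn a negligible numerical nudge into a large change, so agreement beforehand doesn't ensure agreement afterwards.

Here the rivals are the functions offered for each spline, and the nudge is probably floating-point variation. Expect your network scores to match, perhaps to six decimals. Your equations might be nearly identical, or one might be useless, even on one thread. You could then wrongly suspect her of a mistake.

A seed does not make this conversion reproducible, so have her measure the spread. She should run about ten seeds and repeat at least three about six times, including the worst and her final choice, within one process and in fresh ones. Each equation should be saved at once and scored on validation data against both the network's predictions and measured carbon. Publish the chosen coefficients with that spread, and verify her test score by evaluating the saved equation.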